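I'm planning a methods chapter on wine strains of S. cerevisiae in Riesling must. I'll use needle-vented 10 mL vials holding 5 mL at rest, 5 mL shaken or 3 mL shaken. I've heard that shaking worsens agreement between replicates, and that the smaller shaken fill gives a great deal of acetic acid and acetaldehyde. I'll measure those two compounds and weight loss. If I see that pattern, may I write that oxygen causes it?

You may offer oxygen uptake as one possible explanation, but your measurements won't single it out. Shaking might instead act by suspending the yeast unevenly and stripping gases.

First establish the pattern in your own vials, since it isn't the same in every lab. Run six replicates per condition with one or two strains, and report means, standard deviations and coefficients of variation. You need all three, because a lower mean can inflate relative scatter.

Then describe what you find directly. Expect agreement to be best at 5 mL static and worst at 3 mL shaken. Expect the latter to give normal-looking mean CO2 curves while far exceeding wine's usual 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde. Attribute that excess to the combination of small fill and shaking, as you would need static 3 mL vials to separate them.

If shaking lowers acetic acid at 5 mL, as it usually does, you can say that mild aeration is probably responsible.

Put the observed effects in your conclusions, and keep the candidate mechanisms for the discussion.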